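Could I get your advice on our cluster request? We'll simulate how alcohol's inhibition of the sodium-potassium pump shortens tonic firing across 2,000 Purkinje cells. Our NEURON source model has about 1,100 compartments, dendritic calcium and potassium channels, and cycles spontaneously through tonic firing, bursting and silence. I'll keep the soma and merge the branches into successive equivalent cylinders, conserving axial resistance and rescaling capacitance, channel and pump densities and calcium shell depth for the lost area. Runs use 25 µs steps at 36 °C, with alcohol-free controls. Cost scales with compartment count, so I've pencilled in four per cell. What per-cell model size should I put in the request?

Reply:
The number depends on how much dendritic structure your firing cycle needs, since the length of its tonic phase is your measurement. Lost membrane area would ordinarily be the first worry, but your rescaling covers capacitance, channels and pumps, and adjusting shell depth should keep the larger calcium current density from inflating concentrations. The 25 µs step is conventional, and 36 °C is fine provided it matches the source kinetics. Neither argues for a different size.

What concerns me is what an equivalent cylinder stands for. Conserving axial resistance approximately preserves passive spread, but each compartment still has just one voltage and one calcium pool. With four in total, three must represent the entire active tree. Regions that previously reached threshold at different times now fire together, and the separation between the soma and the excitable distal membrane becomes very coarse. In this kind of model, tonic firing gives way to bursting when dendritic calcium spikes escape potassium channel restraint. Moving that threshold could shorten the tonic phase, lengthen it or remove the cycle, even with every total conductance correct.

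Your alcohol-free controls would expose a missing cycle, but only after the allocation was fixed. Nor would they cancel a distorted threshold, because pump inhibition acts on that same transition. A very small model might be made to work by refitting its coupling and conductances, but that is further model development, which your merging procedure does not guarantee.

I would request about 40 compartments per cell, or 80,000 altogether. That is ten times your pencilled cost but still roughly 27 times cheaper than the full model. Forty is a judgement that leaves room for a graded dendrite, and I am surer that four is unsafe to budget on than of the true minimum. Before submitting, compare single cells at four, ten and forty compartments against the source, with and without pump inhibition, and lower the request only if a smaller version preserves the cycle and its tonic shortening.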